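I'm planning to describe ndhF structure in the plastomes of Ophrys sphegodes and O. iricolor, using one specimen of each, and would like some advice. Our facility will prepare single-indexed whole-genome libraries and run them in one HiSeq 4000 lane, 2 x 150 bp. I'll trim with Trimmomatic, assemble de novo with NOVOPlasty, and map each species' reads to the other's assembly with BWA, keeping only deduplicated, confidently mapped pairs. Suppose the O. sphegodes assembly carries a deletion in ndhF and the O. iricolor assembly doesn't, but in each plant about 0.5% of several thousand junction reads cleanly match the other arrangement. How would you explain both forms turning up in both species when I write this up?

The first thing I'd ask is whether those minority reads came from the plant they were assigned to. The HiSeq 4000 uses patterned flow cells and exclusion amplification, in which leftover adapters or index primers can give a molecule another library's index. This typically affects roughly 0.1–2% of reads, and with single indexing the swapped reads pass demultiplexing unnoticed.

Your result fits that closely. The libraries share a lane, each plant's minor form is the other's major form, and the level is about 0.5% in both directions. That amounts to a few tens of reads at most, well within what hopping could supply. Deduplication and mapping filters won't remove them, because they are real, accurately sequenced plastid molecules. True heteroplasmy is possible, but this design cannot separate it from that background.

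Look at SNPs distinguishing the two plastomes far from ndhF. If the other species' alleles appear at about 0.5% there too, cross-sample carryover is the likely source. To test for a real minority form, use separately prepared fresh extracts, with either junction-specific PCR or unique dual-indexed libraries, ideally in separate lanes.

I wouldn't write that both forms occur in both species. Report the deletion in your O. sphegodes specimen and its absence in your O. iricolor specimen, and describe the minority reads as consistent with index hopping unless independent testing confirms them.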